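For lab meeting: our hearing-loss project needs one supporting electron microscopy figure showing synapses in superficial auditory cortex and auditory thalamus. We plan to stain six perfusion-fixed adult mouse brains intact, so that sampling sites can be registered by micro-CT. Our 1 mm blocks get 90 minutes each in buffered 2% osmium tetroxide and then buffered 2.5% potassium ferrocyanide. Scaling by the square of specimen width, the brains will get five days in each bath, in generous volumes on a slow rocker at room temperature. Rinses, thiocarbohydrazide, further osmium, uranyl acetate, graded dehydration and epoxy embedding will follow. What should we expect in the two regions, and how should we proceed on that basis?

Your scaling is reasonable for diffusion, since a brain about nine times wider needs roughly eighty times longer, or five days. However, the chemistry at the surface does not slow down to match. Superficial cortex will experience nearly the full five days of each reagent, while the thalamus sees each much later.

In the first bath, osmium binds to membranes as it moves inward. Generous volumes and rocking limit depletion, although prolonged oxidation at room temperature can damage and extract proteins, including those that make synaptic densities visible. In the second bath, ferrocyanide reacts with the deposited osmium, and not all of that metal is permanently bound. Some can become soluble and leave for a large bath containing no osmium. That loss should be greatest near the surface, exactly where you want to sample, and rocking encourages it. I cannot predict its depth or severity from your timings. The later steps may not repair it, because thiocarbohydrazide needs retained osmium to anchor the second layer, and nothing replaces extracted protein.

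The thalamus is better protected from overexposure, but depends on every later reagent reaching it. Thiocarbohydrazide and uranyl acetate penetrate large specimens poorly, nitrogen released during amplification can crack the tissue, and incomplete dehydration or resin infiltration can spoil sectioning. Micro-CT would reveal gross gradients and cracks, but only after the brains were committed, and it cannot confirm synaptic preservation.

You therefore face a substantial risk of pale or damaged superficial cortex, with thalamus that may be better preserved but unevenly stained. One supporting figure does not justify that risk to six brains, especially as both regions can be located from ordinary landmarks. Cut coronal vibratome slices, photograph them for atlas registration, and dissect 1 mm blocks of auditory cortex and medial geniculate body for your established 90-minute protocol.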